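Can a real biological difference leave a result unchanged? Immunise mice with a protein crowded with a small chemical group, and B cells recognising that group all but exclude their rivals. Mice lacking a gene that limits such dominance then look normal, and differ only when the coating is thinned. A result with no headroom stops reflecting what lies beneath it.

**Exercise**

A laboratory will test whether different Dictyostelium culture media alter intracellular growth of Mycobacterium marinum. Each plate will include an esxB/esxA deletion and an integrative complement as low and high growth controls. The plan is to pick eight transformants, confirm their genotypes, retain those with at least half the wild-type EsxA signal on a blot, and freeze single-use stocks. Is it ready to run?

**Solution**

One step sets a quota for an ingredient, although only the end result is wanted. If that result levels out at a low dose, candidates far below the quota will perform as well as those above it. EsxA abundance matches the hidden difference between the mice, and growth matches dominance, though they share only a pattern. The cutoff could throw away every effective control.

Remove it before starting. Even a complement with no detectable EsxA can grow roughly as well as wild type, probably because the requirement is tiny. Keep clones with correct integration, an error-free insert, no native locus and normal broth growth. Since some may still fail, designate two or three and test them in the standard medium against wild type and mutant, for about 72 hours at 25°C, in at least three independent experiments. Freeze working stocks of those that consistently exceed the mutant and approach wild type.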